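"If fluorescence finds the protein, gold will too," an electron microscopist might reasonably think. In the tightly cross-linked basement membrane of the kidney, however, antibodies bearing gold particles can leave hardly any label, probably because their bulk impedes entry. An untagged linking antibody, applied before the gold, helps.

The general point is that two probes facing one meshwork need not penetrate it equally.

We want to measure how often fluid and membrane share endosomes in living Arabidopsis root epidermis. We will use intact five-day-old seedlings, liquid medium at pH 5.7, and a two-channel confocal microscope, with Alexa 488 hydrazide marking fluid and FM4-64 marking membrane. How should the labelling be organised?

Notice that unlike molecules must again cross a mesh, so disagreement between them may arise on the journey.

| Kidney section | Root cell |
|---|---|
| Dense matrix | Cell wall |
| Fluorescent antibody | Earlier dye |
| Gold conjugate | Later dye |
| Protein seems scarce | Shared endosomes seem scarce |

The analogy cannot say which dye is later. Nor does its remedy transfer: a fixed section waits for its reagents, whereas a living cell keeps making vesicles from whatever has arrived.

Remember that a short warm pulse can therefore give single-labelled endosomes without any sorting. The wall is the probable explanation in Chara, where joint cold loading removes most of the mismatch. For roots, use those conditions as a pilot. Chill for ten minutes, load both dyes on ice for 45, wash cold, and check that no internal puncta have formed. Chase for about 40 minutes at room temperature and confirm recovery. Compare with a warm pulse at matched chase time, and adopt the cold-loading time beyond which overlap stops rising.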